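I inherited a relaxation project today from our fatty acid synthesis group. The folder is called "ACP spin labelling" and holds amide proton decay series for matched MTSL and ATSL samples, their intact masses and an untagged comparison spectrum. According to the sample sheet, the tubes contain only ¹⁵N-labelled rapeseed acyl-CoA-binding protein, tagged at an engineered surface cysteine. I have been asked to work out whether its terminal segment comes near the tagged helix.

My first question is whether I can trust the ATSL data as the baseline. If this were a carrier protein tagged through its phosphopantetheine, I would hesitate. A slightly different head group can pin that mobile arm in two persistent states, and the peaks I most need can split without any warning from the mass. I would then want the MTSL tube reduced with ascorbate and measured again.

But the sample sheet settles it, whatever the folder is called. This protein has no covalent arm, there is no CoA ligand in the tube, and the tag is directly on a surface cysteine. I have no reason to request a new reference.

I will do my normal overlay with the untagged spectrum to see that the fold and peak count are preserved. Next I will fit single exponentials to both series, take Γ₂ as the MTSL rate minus the ATSL rate, and propagate the fitting errors. Clear enhancements in the terminal segment would support an approach to the helix. I will record any vanished peaks only as transient visits within roughly 10 Å.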